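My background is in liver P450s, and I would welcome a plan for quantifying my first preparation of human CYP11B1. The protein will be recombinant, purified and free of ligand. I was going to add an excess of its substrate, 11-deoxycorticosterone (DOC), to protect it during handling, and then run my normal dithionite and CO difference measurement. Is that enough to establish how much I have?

With DOC filling the enzyme, dithionite will reduce only some of it, and your answer can come out low. Is the unreduced fraction what goes missing from the signal? My best guess is yes, since ferric heme does not bind CO, with breakdown of the complex perhaps adding to the loss.

Make the complex without steroid. At room temperature, supplement roughly 1 µM enzyme with 5 mM Cymal-5, a detergent that also shifts the heme to high spin. Follow with dithionite and finally CO. You will get more complex than with DOC, and full conversion if your protein is wild type. Keep the absolute scans from every step. You want the Soret band to finish near 448 nm, since a lingering 392 nm band shows ferric protein and a 420 nm band suggests P420, which a variant can form.

From the CO-minus-reduced trace, (ΔA450 − ΔA490) / 0.091 gives µM at a 1 cm path. Cross-check it on a fresh, unreduced aliquot with 400 µM DOC, confirming the high-spin peak and taking A393 / 0.096. Work from this second number until the CO sample converts cleanly and agrees with it.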